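An inhibitor's effect includes everything it disturbs, yet I tend to enter the whole amount under the target on the label. Today's reading gave me two examples.

Streptomycin is used on leaves to stop chloroplast protein synthesis. It also slows removal of the protective pigment zeaxanthin, although the enzyme responsible is made outside the chloroplast. Possibly that enzyme responds to stalled photosystem repair.

Ranolazine blocks the late sodium current, which ought to shorten a mouse heart cell's action potential. It lengthens it instead, probably through other currents. The more selective eleclazine gives the expected shortening.

In both, a second process gets into the measurement. Now to my own job.

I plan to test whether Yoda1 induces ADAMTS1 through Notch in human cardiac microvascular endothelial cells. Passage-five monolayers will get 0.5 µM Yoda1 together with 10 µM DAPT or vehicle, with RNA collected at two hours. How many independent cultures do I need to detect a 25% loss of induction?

Before calculating power, I notice that one drug defines my whole pathway. If it also weakens something else that drives the gene, replication will only sharpen a biased estimate. My counterpart to the pigment enzyme and the extra currents is calcium entry, which DAPT cuts by about 30% under these conditions, by an unknown mechanism. Ranolazine hides its target's role, whereas this would exaggerate Notch's, and could supply my entire 25%.

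So a modest loss won't implicate Notch at any sample size. I'll first run parallel fura-2 wells with identical doses and timing, and add an arm with 5 µM GI254023X, an ADAM10 inhibitor that suppresses Notch1 cleavage without detectably changing calcium entry. After confirming blocked cleavage at 30 minutes, I'll choose the replicate number from that arm's pilot variance.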